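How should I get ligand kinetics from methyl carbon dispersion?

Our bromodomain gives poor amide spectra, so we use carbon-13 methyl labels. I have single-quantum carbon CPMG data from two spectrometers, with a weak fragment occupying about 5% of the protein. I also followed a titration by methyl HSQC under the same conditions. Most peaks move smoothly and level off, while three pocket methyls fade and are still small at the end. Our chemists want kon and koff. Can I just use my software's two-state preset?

Run the preset for comparison, but base your analysis on a fixed bound population and a separately fitted bound R2.

Presets usually give both states the same R2. Your three small peaks suggest that the complex moves between conformations, which can make it relax rapidly however light the fragment is. This applies to methyl carbons just as it does to amides. The preset compensates with too little complex, so Kd can be an order of magnitude too large while the curves and |Δω| look right. That size is a risk based on limited evidence, so test it on your own data.

First, examine the titration endpoint, allowing for broadening from incomplete saturation. Lineshapes that demand very high bound R2, or peaks that recover on warming, support exchange in the complex. Get Kd from the fast-exchanging methyls or a full lineshape analysis.

Next comes the essential change. With total binding sites P and total fragment L in the dispersion sample, set S = P + L + Kd and lock the population at pB = [S − √(S² − 4PL)]/(2P). Fit the Bloch-McConnell equations to data at two different fields, giving each methyl its own free and bound R2 at each field. Use one global kex and one |Δω| in ppm per methyl.

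Your rates are koff = (1 − pB)kex and kon = koff/Kd. Repeat the fit over plausible Kd values and concentrations to get their ranges.

Finally, convert the preset's population using Kd = (1 − pB)(L/pB − P) and compare that with the titration. The locked model matches Kd by construction, so judge it by other things. Its χ² should be equal or slightly better, its shifts should still match, and its high bound R2 values should belong to those three methyls.

Give the chemists both koff estimates, because in theory the preset's kex absorbs the R2 difference. Treat bound R2 as an effective value that can also hide concentration errors. Describing the bound conformations would take more data and at least three states.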